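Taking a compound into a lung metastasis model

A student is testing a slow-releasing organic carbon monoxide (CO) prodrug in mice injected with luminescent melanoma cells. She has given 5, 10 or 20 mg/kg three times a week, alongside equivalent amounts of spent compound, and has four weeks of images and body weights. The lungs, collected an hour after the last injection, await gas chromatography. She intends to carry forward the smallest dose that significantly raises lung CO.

Her assay counts all the CO in the lung, including the mouse's own. That background is roughly 10 pmol/mg and varies by one or two between animals, enough to conceal a therapeutic addition. Her rule could therefore drive the dose needlessly high.

The images and weights should decide. For each dose, she should compare the slope of log tumor signal with that of its spent, CO-depleted control, allowing for repeated measurements. She should then take the lowest well-tolerated dose that slows growth convincingly and usefully, even if lung CO appears unchanged.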